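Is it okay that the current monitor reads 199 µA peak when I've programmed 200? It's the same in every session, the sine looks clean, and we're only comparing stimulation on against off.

Yes, that's fine. The difference is 0.5%, which is within the usual tolerance of stimulators and current monitors, and you couldn't tell from this which of the two is slightly off. It's also far smaller than the variation in field strength you'd expect from anatomy and electrode placement.

A reading that is stable across sessions, with a clean sine, is just what you want to see. An isolator running out of voltage would typically flatten the peaks, and a poor connection would tend to give noisy or changing readings. Your comparison of on against off doesn't depend on that last microamp anyway.

Leave the setting at 200 and carry on, with no need to recalibrate or correct the data. In the methods, "200 µA peak" is accurate enough, and it's worth keeping the word "peak" so that nobody reads it as peak-to-peak or RMS.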